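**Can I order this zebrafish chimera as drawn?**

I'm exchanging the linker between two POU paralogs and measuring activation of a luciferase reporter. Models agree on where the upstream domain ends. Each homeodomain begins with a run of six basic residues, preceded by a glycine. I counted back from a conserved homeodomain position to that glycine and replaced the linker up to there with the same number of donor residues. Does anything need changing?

Compare the lengths and edges of the two basic runs first. Yours both have six residues and a clear start, so go ahead and order it.

Counting back causes trouble when the donor's run is longer, because its leading residue gets carried over as linker and adds charge beside the DNA-binding domain. That calls for aligning whole runs with an internal gap and cutting outside them. Your count already lands outside both, so extra boundary variants would add little. Verify the junctions as usual, and compare reporter activity with wild type at matched expression.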